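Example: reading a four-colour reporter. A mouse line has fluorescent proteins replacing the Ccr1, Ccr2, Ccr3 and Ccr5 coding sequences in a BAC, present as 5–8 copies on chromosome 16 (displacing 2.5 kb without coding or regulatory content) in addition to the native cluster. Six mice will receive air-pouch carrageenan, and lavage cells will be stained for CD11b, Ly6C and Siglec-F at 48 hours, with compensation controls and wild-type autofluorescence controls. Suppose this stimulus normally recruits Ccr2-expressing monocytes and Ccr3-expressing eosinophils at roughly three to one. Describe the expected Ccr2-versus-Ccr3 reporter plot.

Your expected ratio comes from normal mice, so the first question is whether carrying the BAC changes recruitment. Five to eight extra copies of functional receptor genes might well do so, but here the coding sequences have been replaced. The copies make fluorescent proteins, the native cluster still supplies the receptors, and the insertion removes nothing functional. Any disturbance would have to come from something indirect, such as transcription factor titration or fluorescent protein burden. A handful of extra promoters is tiny beside the thousands of sites those factors already bind, so a substantial shift in recruitment is unlikely.

The second difference is background, which does not cancel between cell types. Eosinophils are considerably more autofluorescent than monocytes, so a single threshold could make them look weakly Ccr2-positive. Your wild-type controls handle this if you compare Siglec-F-positive cells with Siglec-F-positive cells, and likewise for monocytes. With compensation, this may shift the eosinophil cloud somewhat but should not merge the populations.

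Finally, the reporters differ in brightness and can outlast the receptors, so intensity is not a measure of surface receptor number. That matters little for counting these two lineages, and all four reporters share the same BAC copy number.

Expect an L-shaped plot with two largely separate positive populations. The larger will be Ccr2-reporter-positive and Ccr3-reporter-negative, consisting mainly of CD11b-positive, Ly6C-high, Siglec-F-negative monocytes, with some maturing cells lower in Ly6C. The smaller will be Ccr3-reporter-positive and Ccr2-reporter-negative, consisting of CD11b-positive, Siglec-F-positive eosinophils. Their ratio should be about three to one, or roughly 75% and 25% of the single-positive events, with few true double positives. Neutrophils and other cells expressing neither reporter will form a double-negative cluster, which may be large.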